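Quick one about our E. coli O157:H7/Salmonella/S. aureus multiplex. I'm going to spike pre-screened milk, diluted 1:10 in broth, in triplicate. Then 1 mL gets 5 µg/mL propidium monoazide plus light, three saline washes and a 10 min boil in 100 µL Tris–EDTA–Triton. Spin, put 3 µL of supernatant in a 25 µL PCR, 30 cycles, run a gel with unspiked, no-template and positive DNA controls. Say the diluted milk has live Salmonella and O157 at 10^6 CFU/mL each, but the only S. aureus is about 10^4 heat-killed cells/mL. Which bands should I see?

You should see the Salmonella and O157 bands, and no S. aureus band.

Assuming good recovery, each live organism contributes roughly 30,000 genomes per reaction, ample for 30 cycles. Milk calcium and protein can inhibit PCR, but the tenfold dilution and three washes leave far too little to hide that much template.

The dead S. aureus supplies at most about 300 cells' worth, and less in practice because it lyses poorly on boiling. Propidium monoazide then enters the damaged cells and blocks amplification of most of that DNA, putting it below gel detection. The unspiked and no-template lanes should be blank, and the positive control should show all three targets.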